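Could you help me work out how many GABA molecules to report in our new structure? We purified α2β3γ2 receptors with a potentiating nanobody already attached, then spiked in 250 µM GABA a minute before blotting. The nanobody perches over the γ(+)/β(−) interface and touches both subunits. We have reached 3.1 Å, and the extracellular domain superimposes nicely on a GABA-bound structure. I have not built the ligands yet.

Most people would report two, on the strength of the concentration and the superposition. Neither settles it, because your nanobody was bound before GABA arrived. By favoring the activated shape, it may have sealed an unfilled pocket without going near it. That possibility is only lightly supported so far, so check it directly.

Start with the β subunit under the nanobody. Its loop C lies on the opposite face and covers one GABA site, which is your candidate vacancy. The other site is your internal control.

In an unsymmetrized map, display strong GABA density at the control site and judge the candidate at the identical level, provided its side chains are just as sharp. Score lid closure separately, and build only the ligands you see.

Then make grids from nanobody-free receptor, giving it GABA first and nanobody afterward. Recovery of missing density would point to blocked entry in your original sample. A persistent gap would send you to competition, negative cooperativity or map quality. Report each preparation separately, describing any blank site as having no detectable GABA.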